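Choosing a recording window for the oxidative burst in horse blood

In horse whole blood stimulated with about 0.9 µM phorbol myristate acetate (PMA), luminol chemiluminescence peaks at around 50–60 minutes. A short window borrowed from mammals reported to peak at 10–15 minutes, such as pigs or deer, ends while the signal is still rising. In any assay, stopping before the peak underestimates peak height and total output, and can make a slow response look weak.

The cause of the delay isn't established. Horse neutrophils may activate more slowly, or the protocol may slow the response through a submaximal PMA dose or the way tubes are warmed and handled. Recording until the signal clearly falls works in either case.

The following recipe is workable, though its dose, temperature and duration are not proven optima. Within 30 minutes of sampling, combine 90 µl of 10⁻⁴ M luminol with 10 µl of heparinized blood, then start the reaction with 10 µl of 10⁻⁵ M PMA. Run a parallel control with buffer replacing PMA. Keep the tubes dark at 37.5 °C between readings, and read every 5 minutes for 90 minutes, which leaves room beyond the expected peak.

This timing is known to hold under that protocol in equine patients, mostly warmbloods with gastric ulcers, and is a starting estimate for healthy horses. PMA dose and temperature might well shift it, and it shouldn't be assumed for isolated neutrophils, other stimulants or other species. With a similar system, simply record your first few samples for 90–120 minutes, or until the signal clearly falls, and set the window from those curves. This costs an afternoon, whereas truncated curves cannot be repaired without fresh blood.

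If long runs are costly or your conclusion hangs on timing, check first. Read blood from three or four animals every 5 minutes for up to 120 minutes, with buffer controls. Add one tube per animal with tenfold more PMA, matching the solvent concentration. A much earlier peak there means each dose needs its own window.

A short window is right when your own curves already peak and fall within it, in the same species and protocol and in every group you will compare. An early reading also serves for an initial rate or a yes/no response, provided the signal is clearly above the buffer control. If either applies, keep the short run. Otherwise, start with 90 minutes for horse blood, and extend it if the slowest curve has not turned downward.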